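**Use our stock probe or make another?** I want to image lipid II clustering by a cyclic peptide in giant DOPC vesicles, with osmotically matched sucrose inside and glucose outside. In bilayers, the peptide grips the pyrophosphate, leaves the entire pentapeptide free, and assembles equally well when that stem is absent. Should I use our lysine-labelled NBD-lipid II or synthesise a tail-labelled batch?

**Best answer:** People often worry about deflated vesicles forming bright folds, but your matched solutions take care of osmotic shrinkage.

Either probe adds a foreign group to a small molecule, which can change how partners treat it. Enzymologists know this from a kinase that gains an extra substrate when purified with a GST tag, for reasons still unknown. With lipid II, the error runs towards lost activity: the lysine label can mask clustering, probably by disturbing ligands that engage the stem.

Such interference needs a stem interaction to disturb, and your peptide has none. Your information covers the whole stem, applies in membranes, and includes assembly, so it settles what a micelle model or one mobile side chain could not.

Use the lysine-labelled stock at about 0.4 mol%, excite at 488 nm, and compare treated with untreated vesicles as usual.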